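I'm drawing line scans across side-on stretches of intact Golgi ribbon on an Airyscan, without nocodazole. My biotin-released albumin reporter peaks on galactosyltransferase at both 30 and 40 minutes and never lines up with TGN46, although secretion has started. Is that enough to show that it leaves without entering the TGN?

No. Optical blur can merge incoming cis cargo and a larger TGN pool into one peak between them, so line scans can mislead just as centroids do. Add a time point near 60 minutes, once the ER supply has run down, and look for a shift onto TGN46. Use immuno-EM at 30 minutes to see whether there are really two populations. Then engineer a furin site into the reporter and check that the secreted form is cut, as TGN passage predicts. Experience varies among groups, so run all three on your own system.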